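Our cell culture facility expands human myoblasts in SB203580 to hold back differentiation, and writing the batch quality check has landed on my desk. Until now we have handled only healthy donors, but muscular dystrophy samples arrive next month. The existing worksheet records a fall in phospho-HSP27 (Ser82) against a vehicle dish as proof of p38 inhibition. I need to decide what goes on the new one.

Can I carry a healthy-donor test over to patients? Not safely, since several kinases phosphorylate Ser82. Rothmund–Thomson fibroblasts, unlike normal ones, can keep their full signal with p38 inhibited. Those observations are few, and muscle may differ, so I need to look for myself.

My worksheet will require a total MK2 blot for each donor, putting the test immediately downstream of p38. A pass means that the vehicle doublet near 45–50 kDa collapses to its lower, inactive band under drug. I'll retain phospho-HSP27 only where it agrees with that result on our dosing schedule.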